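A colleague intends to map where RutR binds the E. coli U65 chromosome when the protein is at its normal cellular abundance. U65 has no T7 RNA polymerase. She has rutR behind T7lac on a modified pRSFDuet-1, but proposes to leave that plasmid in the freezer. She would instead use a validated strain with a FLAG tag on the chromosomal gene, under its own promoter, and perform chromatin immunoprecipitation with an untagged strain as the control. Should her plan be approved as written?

Yes, her plan fits her question. Setting this plasmid aside can be a mistake when someone wants extra RutR and assumes that a T7lac construct must be silent without T7 polymerase. In U65, modified pRSFDuet-1 does make the protein, at above-native levels that vary with IPTG. A person who could use those levels should immunoblot a dose series beside an empty vector before spending time on another construct.

She, however, wants binding at normal abundance. Surplus transcription factor can occupy weak sites that would ordinarily be mostly empty, so the plasmid's output would work against her aim. The chromosomal gene under its own promoter is the usual and correct source for native levels. Her cells will contain no T7lac plasmid, so whatever drives its expression has no bearing on her samples, and an IPTG series would change none of her decisions.

The untagged strain supplies the appropriate background for the immunoprecipitation. Approve the plan, and let her grow the two strains and begin crosslinking.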